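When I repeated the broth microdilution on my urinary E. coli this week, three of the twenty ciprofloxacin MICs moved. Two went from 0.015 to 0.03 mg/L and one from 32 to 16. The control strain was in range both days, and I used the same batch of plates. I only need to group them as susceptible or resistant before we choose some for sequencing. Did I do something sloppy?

No, that is normal variation. Broth microdilution is accepted as reproducible to within one doubling dilution either way, and all three of your changes are a single step. When an isolate's endpoint lies near one of the tested concentrations, a tiny difference in inoculum or reading tips it into the neighbouring well. With seventeen identical results and the control in range on both days, your agreement is very good.

None of the three changes category, either. Both EUCAST and CLSI put the ciprofloxacin susceptible breakpoint for these isolates at 0.25 mg/L or below, with 1 mg/L and above resistant. Your two low isolates are clearly susceptible and the high one is clearly resistant, so there is no need for a third run.

Keep both readings in your records, note which breakpoint table and version you used, and go ahead with choosing isolates. If you need a single MIC for each, apply a consistent rule, such as taking the higher value.

When you pick, look at the MICs as well as the categories. Isolates at 0.015 to 0.03 make good susceptible comparators, whereas any at 0.12 to 0.25 often carry a single gyrA mutation or a qnr gene despite testing susceptible.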